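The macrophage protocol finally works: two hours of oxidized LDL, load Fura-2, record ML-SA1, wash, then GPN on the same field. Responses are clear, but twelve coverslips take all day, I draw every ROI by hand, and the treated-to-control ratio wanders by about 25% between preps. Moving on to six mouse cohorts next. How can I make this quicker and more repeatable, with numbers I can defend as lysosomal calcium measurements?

I'd automate the ROIs and run treated and control cells side by side in glass-bottom multiwells. Segment the summed 340 and 380 images with Cellpose, check against a few hand-drawn fields, then freeze the settings. Stagger treatment and loading so every well gets identical timing. An injecting plate reader is faster still if you can lose single-cell data.

For the wander, suspect oxidized LDL first, then the cells. Reserve one lot, keep it cold and dark, use it within its short shelf life, and fix plating density, culture age and serum lot. A frozen reference batch of macrophages in each run helps separate assay drift from mouse variation.

I'd also give ML-SA1 and GPN separate wells, since the first response depletes the second. Switch to calcium-free buffer with 0.5 mM EGTA a minute before stimulation to exclude influx. Validate once that ML-SI3 or TRPML1 knockdown suppresses the ML-SA1 response, and test both agents after 1 µM thapsigargin. GPN can release ER calcium, so confirm with LLOMe and call the result releasable calcium. Don't read the ML-SA1 peak as store size: oxidants sensitize TRPML1, so oxidized LDL might raise that peak while partly draining the store. To check, use submaximal ML-SA1 and compare each agent's treated-to-control ratio.

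Report baseline-subtracted peak and area, with the mouse as your n and day as a block, balancing groups across days. Pilot this on two preps, and use the remaining variance to size the cohorts.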